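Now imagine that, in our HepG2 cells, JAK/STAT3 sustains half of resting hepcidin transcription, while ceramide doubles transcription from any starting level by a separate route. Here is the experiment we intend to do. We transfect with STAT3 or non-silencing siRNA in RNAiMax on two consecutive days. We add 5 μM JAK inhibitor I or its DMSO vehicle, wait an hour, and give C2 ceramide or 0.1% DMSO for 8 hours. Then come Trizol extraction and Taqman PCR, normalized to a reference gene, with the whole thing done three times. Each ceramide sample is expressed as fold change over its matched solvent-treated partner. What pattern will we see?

Let's set resting transcription at 1. Ceramide takes it to 2. With JAK/STAT3 fully blocked, we start at 0.5 and ceramide takes us to 1. Dividing each sample by its matched partner gives 2 in both cases, and partial knockdown gives the same ratio.

What else might our reagents do? Lipid transfection and siRNA can cause mild stress or interferon signalling, and DMSO can shift hepcidin expression. At 5 μM, the inhibitor may also touch other kinases. But each ceramide sample shares those exposures with its partner, so baseline shifts divide out. To change the pattern, they would have to disrupt ceramide's separate route or make the cells sick. That is unlikely with a few tenths of a percent DMSO at most and an ordinary RNAiMax treatment, and the non-silencing and vehicle arms would reveal a substantial loss of response.

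We also measure accumulated mRNA, which lags transcription. After only an hour of inhibitor, older transcripts remain and dilute the induction slightly. With an illustrative four-hour half-life, we would get roughly 1.75-fold without inhibitor and 1.6-fold with it, which is a small difference.

So we should see about twofold induction, or a little less, in every arm, with neither STAT3 siRNA nor the inhibitor appreciably blunting it. Their real effect, roughly halving hepcidin with and without ceramide, is hidden by the matched normalization. We can display it by also plotting every sample against the non-silencing, vehicle-only control.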